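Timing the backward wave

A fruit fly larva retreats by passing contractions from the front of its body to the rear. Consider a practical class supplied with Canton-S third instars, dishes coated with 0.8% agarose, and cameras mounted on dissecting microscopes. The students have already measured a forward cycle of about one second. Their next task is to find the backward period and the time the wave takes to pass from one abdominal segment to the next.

Most people first wait for a reversal or poke the head. However, spontaneous reversals rarely exceed two waves, and a poke is too fleeting to sustain a rhythm. Continuous thoracic constriction supplies bouts of 3–10 waves.

Separate one filament from dental floss and loop it around the thorax of a rinsed, blotted larva. Tighten it until the body is indented but uncut, trim the ends, and leave it in place. Tension must be learned by trial: tighten slightly if no reversals appear, and start again with a new animal and a looser loop if peristalsis ceases.

Put the larva in the dish, invert it, wait 30 seconds, and film for 1–2 minutes at 30 frames per second. In straight bouts of three or more waves, measure A1–A7 between denticle bands. At A7's dominant frequency f, confirm significant multitaper coherence with A7 and calculate each delay as unwrapped phase in degrees/(360f). Regress delay on segment number. Expect roughly a tenth of a cycle per segment and a period, 1/f, near two seconds. These values describe constriction-induced crawling.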